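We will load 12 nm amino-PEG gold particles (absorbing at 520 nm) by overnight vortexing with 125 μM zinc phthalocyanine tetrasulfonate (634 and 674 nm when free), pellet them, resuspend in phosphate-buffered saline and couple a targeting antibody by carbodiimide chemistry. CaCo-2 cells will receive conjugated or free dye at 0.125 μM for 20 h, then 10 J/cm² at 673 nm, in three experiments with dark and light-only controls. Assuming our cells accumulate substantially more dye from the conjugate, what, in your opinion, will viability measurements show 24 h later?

Let's begin with what this light treatment relies on. With free phthalocyanine, it works because monomeric dye absorbs near 674 nm and forms a triplet state that lives long enough to make singlet oxygen. More dye in the cells helps only if the conjugated material keeps those properties.

Could loading move the band away from our laser? The absorption belongs to the phthalocyanine ring, which neither association with amino-PEG nor carbodiimide coupling of the antibody should alter chemically. We might see some broadening or a shift of a few nanometres, but we would need roughly 15–20 nm, or extensive stacking, to lose most of the excitation. Stacking would favour the band near 634 nm at the expense of 674 nm. Some is plausible, but the free dye also aggregates in water, and near-complete loss is unlikely. A spectrum of the finished conjugate would show it readily.

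Could the gold quench the excited dye? That is a real effect close to the metal. Here, though, the sulfonates should associate largely with amines on the PEG coat, which provides some spacing, and the 520 nm plasmon overlaps poorly with the dye's red emission. The dye is also held noncovalently, so salts and proteins can release some inside the cells over 20 h. To erase a severalfold uptake advantage, we would need a severalfold loss of activity per molecule. Partial quenching that narrows the advantage seems more likely.

We should therefore expect the illuminated conjugate group to have the lowest viability at 24 h, clearly below that of cells given free dye and light, which should show a smaller drop. Dark and light-only controls should stay near untreated values, since both the dye concentration and the light dose are mild on their own. The exact percentages will need measuring, and the gain in killing need not be proportional to the gain in uptake.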